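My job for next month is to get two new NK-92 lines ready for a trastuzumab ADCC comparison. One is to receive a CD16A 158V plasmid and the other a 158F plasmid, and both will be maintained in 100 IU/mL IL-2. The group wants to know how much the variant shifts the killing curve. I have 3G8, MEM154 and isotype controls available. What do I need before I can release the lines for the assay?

The comparison depends on the labels being right, so I need evidence of both identity and surface expression.

It is tempting to call a line F if it stains with 3G8 and barely stains with MEM154. But a real V transfectant will look like that too. I should expect no more than about five or six times isotype, with poor separation from F. I could end up discarding a good line or swapping correct labels. The explanation is probably too little receptor, given that primary NK cells can be roughly ten to a hundred times brighter for CD16. A successful stain on donor blood would therefore not reassure me about these lines.

First, I'll sequence both plasmids and, to catch a culture mix-up, cDNA from each line. The residue is 158, or 176 if my reference includes the leader. Known V and F samples must read correctly, and the no-template and no-reverse-transcriptase reactions must be clean. If a line might have received both plasmids, I'll sequence its cDNA deeply, since one variant could be expressed much less than the other.

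Second, I'll stain with 3G8 against its isotype, because sequence says nothing about the cell surface. It sees both variants and gives a much stronger signal here. It favours V, but brightness won't identify the variant.

Could I rescue MEM154? A night without IL-2 raises both stains in most lines, though not all, and I have no assurance that this restores typing.

Third, if we want a routine flow check, I'll titrate the antibodies and compare the verified lines, with isotypes, at similar 3G8 signal. That matching may or may not suffice. Only reproducible separation would justify using MEM154, and then only for single-variant NK-92 lines at that expression level. Overlap means I ignore weak staining.

I'll release each line once its sequence is right and it is clearly 3G8-positive.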